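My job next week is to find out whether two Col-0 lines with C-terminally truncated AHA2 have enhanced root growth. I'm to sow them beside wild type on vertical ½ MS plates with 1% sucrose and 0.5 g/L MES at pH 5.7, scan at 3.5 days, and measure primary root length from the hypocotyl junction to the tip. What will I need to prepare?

Truncated AHA2 on this recipe makes me think about buffering for a moment. These roots export extra protons and acidify the agar, which leaves their root hairs shorter than wild type, although they come out longer on 10 mM MES. If hair length were the question, I'd have to pour both media.

But I'm measuring the primary root, and that shows the expected increase on ordinary plates. The reversal concerns hairs, so the recipe I've been given will answer this question.

I'll pour one batch of medium and put all three genotypes on each of several plates, rotating their positions. I'll stratify the seed together to keep germination even, then scan everything at the same age with a ruler in view. I'll trace each root along its curves with the genotype labels hidden, and compare each line with Col-0, treating plate as a block.

I'm going ahead on standard plates, and I'll read any difference in primary root length in the usual way.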